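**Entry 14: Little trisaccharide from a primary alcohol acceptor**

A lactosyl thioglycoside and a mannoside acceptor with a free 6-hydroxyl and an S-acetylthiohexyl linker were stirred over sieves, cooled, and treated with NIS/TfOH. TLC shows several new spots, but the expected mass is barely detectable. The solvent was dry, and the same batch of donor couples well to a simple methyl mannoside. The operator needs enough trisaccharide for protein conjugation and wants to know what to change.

**Remedy:** Activate the donor by itself with one equivalent of p-toluenesulfenyl chloride (p-TolSCl) in the presence of AgOTf, and withhold the acceptor until activation is complete.

**Likely cause:** The linker's thioester competes for the sulfur-seeking promoter, and a long spacer offers no assurance against this. Merely replacing NIS/TfOH with p-TolSCl/AgOTf can fail just as badly if both sugars are already in the flask. Spending the promoter first can raise a negligible yield to roughly 70%.

**Steps, with equivalents based on donor:**

1. Stir the donor at 0.1 M in dry dichloromethane with activated 4 Å sieves for 30 minutes. Cool to −78 °C.
2. Deliver AgOTf (3 equivalents, in 1:1 ether/dichloromethane) straight into the liquid and stir for five minutes.
3. Measure in p-TolSCl (1.0 equivalent) with a microsyringe. Any surplus will be left to react with the acceptor.
4. Watch for the color to fade within seconds, and verify loss of donor by TLC, normally within ten minutes. If either lingers, stop and check the reagents.
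5. Now run the acceptor (0.9 equivalent, in dichloromethane) slowly down the cold wall.
6. Let the mixture reach −20 °C over one hour. Once the acceptor is consumed, quench with diisopropylethylamine and filter through Celite.

**Verification:** A vanished acceptor spot can also mean decomposition. Require the correct mass and S-acetyl signals near 2.3 ppm (proton) and 195 ppm (carbon). Attack at the thioester has not been shown directly, and not every linker is certain to suffer, so try a small portion first. Assume a 50% yield until you have your own figure.

**If the activated donor decomposes before the acceptor is added:** Switch to an imidate donor, or introduce the sulfur after coupling.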